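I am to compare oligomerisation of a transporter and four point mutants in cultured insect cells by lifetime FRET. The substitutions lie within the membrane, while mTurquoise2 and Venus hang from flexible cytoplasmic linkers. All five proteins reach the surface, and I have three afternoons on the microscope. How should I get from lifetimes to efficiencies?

The conversion needs an unquenched lifetime, and it would be easy to enter one value for everything. But an input that cannot move passes its error to an output that can. In NMR of fats, prescribing a single signal shape for each phase produces a crystal form that is absent, probably because that term soaks up what the others miss.

My efficiencies would soak up any difference between donors. A mutant with a longer natural lifetime would seem to oligomerise less, and I might map an interface onto an irrelevant residue.

Distance from the tag is no guarantee. In a GFP-tagged receptor, one substitution can shift the baseline as far as FRET itself while leaving trafficking and function intact. With the cause unknown, I can only find out about my transporter by measuring. Each afternoon therefore needs ten transfections, every variant with and without acceptor, plus a crowding control. I'll compare the donor-only lifetimes first, then use each variant's own amplitude-weighted value in E = 1 − τDA/τD.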